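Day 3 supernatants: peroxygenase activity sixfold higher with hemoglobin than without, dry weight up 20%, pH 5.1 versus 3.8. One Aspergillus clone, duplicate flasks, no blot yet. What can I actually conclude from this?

You can conclude that, for this clone on day 3, the hemoglobin medium gave substantially more measured activity. Sixfold is large enough to take seriously even from duplicates, provided they agree, and it is still fivefold per unit of dry weight.

You can't yet credit heme supply. The pH difference could explain much of the effect, because Aspergillus acid proteases are generally more troublesome at 3.8 and the enzyme may be less stable there. Hemoglobin also provides nitrogen and a competing protease substrate. Nor can you distinguish more secreted enzyme from a larger active fraction, or a higher peak from a shifted one.

Check the background first, since hemoglobin has peroxidase activity of its own, particularly with ABTS. Assay uninoculated hemoglobin medium and, ideally, the parent strain grown in it. Veratryl alcohol or NBD is a more selective substrate.

Next, I'd buffer everything near pH 5.5 with 100 mM MES and compare no addition, hemoglobin, matched hemin, matched BSA and matched soy protein in triplicate, following activity and pH on days 2 to 5. Soy can replace hemoglobin for manganese peroxidase in A. niger where BSA does little, so BSA alone could wrongly point you to heme. That may not hold for your strain or enzyme, so test both. If buffering closes the gap, it was mostly pH. Rescue by hemin points to heme supply, and rescue by either protein to protection or nutrition. Include a second clone if you can, and freeze today's supernatants for the blot, where similar bands would suggest that more of the enzyme is active.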